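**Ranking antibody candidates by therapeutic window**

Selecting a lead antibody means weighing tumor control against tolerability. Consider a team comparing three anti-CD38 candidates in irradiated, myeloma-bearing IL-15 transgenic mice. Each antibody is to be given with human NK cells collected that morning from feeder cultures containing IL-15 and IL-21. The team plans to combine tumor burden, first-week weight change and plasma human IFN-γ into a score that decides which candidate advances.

Such a score is meaningful only if the cells themselves are well tolerated. NK cells taken directly from stimulation can raise IFN-γ and cause marked weight loss within 24–48 hours without any antibody. Because the severity depends on the donor, this background may obscure differences between candidates or be mistaken for drug toxicity. Subtracting an NK-only control cannot recover animals lost to humane endpoints, and washing at collection does not reverse activation.

The remedy is to rest the cells. Two to four days before transfer, wash them and return them to culture at roughly one million per mL in RPMI with 10% serum, omitting all cytokines thereafter. Confirm that CD69 drops while viability, CD16, NKp46 and NKG2D are maintained. Supported by the host's IL-15, rested cells appear to engraft and kill antibody-coated targets normally.

This practice is not widely validated, so first check each donor in irradiated mice for level weight, minimal IFN-γ and three-week persistence. Then rank the candidates using the same donors, alongside untreated, NK-only and antibody-only controls.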